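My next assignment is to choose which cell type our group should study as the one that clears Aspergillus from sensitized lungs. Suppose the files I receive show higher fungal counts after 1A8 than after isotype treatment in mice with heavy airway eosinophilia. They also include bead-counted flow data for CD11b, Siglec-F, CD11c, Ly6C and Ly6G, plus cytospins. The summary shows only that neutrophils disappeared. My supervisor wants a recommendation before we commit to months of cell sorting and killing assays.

My choice depends on whether neutrophils were the only cells lost. Eosinophils can also decline after 1A8 in lungs rich in them. I don't know that they do with Aspergillus, but the files can tell me.

I'll regate both populations without Ly6G, since excluding positive events could drop eosinophils and bound antibody can hide neutrophils. I'll count high-side-scatter, CD11b-positive, Siglec-F-positive, CD11c-low cells per lung and check the cytospins. If eosinophils match the isotype group, I'll recommend neutrophils.

If they're down, I'll request anti-CCR3 (6S2-19-4) against rat IgG2b, at 100 µg intraperitoneally in 200 µL PBS on days −1 and 2. It has to spare neutrophils and equal or beat 1A8 on eosinophil loss, which is 100 × (1 − treated count / isotype count). Normal clearance in that arm would point me to neutrophils.

If both antibodies impair clearance, I'd first try 1A8 versus isotype in mice with no eosinophils. A remaining effect would support a neutrophil role of its own. Failing that, I'll recommend taking both cell types into the killing assays.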